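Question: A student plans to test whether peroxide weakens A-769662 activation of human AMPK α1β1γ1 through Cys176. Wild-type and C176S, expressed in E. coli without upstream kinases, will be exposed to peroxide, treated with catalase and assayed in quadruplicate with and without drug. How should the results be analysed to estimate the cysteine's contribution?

Model answer: Leftover peroxide could disturb the assay, but catalase removes it. The real weakness is reliance on one supposedly selective mutant. Functions that share structure can fail together, inflating the role of the one under test. Stripping aromatics from TDP43's disordered regions, for example, prevents droplets and independently damages splicing.

Here the mutant should respond poorly even before oxidation. With little activation to lose, it would look protected, overstating the cysteine's role as a peroxide target.

No normalisation repairs this. C176S is activatable, but lacks the approximately 60% β1-Ser108 autophosphorylation that stabilises the drug pocket in bacterial wild-type. Before adding peroxide, treat both with CaMKK2 and MgATP until Thr172 and Ser108 plateau, and confirm matching occupancy by mass spectrometry. Check that both now respond to A-769662. Then compare the fraction of drug activation that each loses, reporting absolute activities too.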